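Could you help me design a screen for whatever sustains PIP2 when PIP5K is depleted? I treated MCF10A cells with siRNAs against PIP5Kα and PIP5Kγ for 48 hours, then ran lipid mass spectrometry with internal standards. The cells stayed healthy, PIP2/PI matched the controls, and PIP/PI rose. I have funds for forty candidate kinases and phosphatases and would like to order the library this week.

Check whether PI itself fell before you order anything. Divide PI by its internal standard alone, and compare identically seeded knockdown and control cultures within each experiment. Use counts or protein to help separate fewer cells from less PI per cell.

Combined knockdown can lower PI in viable cells, although the size, cause and generality of the effect are unknown. The fold change in PIP2/PI equals the fold change in PIP2 per cell divided by that in PI per cell. If both fell by 20%, the ratio would stay flat, and unchanged PIP would appear 25% higher. You could be screening for compensation that never happened.

Then proceed as follows.

1. Keep the ratios if the confidence interval for PI excludes any shift that would change your conclusion. Otherwise, report each lipid against its own standard and an independent measure of input.

2. Check that measure's precision, because protein, loading controls and other phospholipids may all be too noisy. With the coefficient of variation (CV) from your controls, detecting a fractional change d at 80% power takes about 16 × (CV/d)² replicates per group. If you cannot resolve the loss that matters, call PIP2 abundance undetermined.

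3. If PI moved or the answer remains open, apply a pan-PIP5K inhibitor dose series for about 30 minutes and recheck PI. Titrate in cells, which may need micromolar doses, and be wary near the solubility limit. Confirm with a second compound, remembering that related inhibitors can share off-target effects. Falling PIP2 and rising PIP over stable PI would support a substantial PIP5K contribution.

4. Pursue compensation only after showing that the knockdown cells maintain PIP2 abundance. Blot the remaining isoforms first, including residual PIP5Kγ, since depleting α can raise γ by about half. Order the library if maintained PIP2 still needs explaining.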